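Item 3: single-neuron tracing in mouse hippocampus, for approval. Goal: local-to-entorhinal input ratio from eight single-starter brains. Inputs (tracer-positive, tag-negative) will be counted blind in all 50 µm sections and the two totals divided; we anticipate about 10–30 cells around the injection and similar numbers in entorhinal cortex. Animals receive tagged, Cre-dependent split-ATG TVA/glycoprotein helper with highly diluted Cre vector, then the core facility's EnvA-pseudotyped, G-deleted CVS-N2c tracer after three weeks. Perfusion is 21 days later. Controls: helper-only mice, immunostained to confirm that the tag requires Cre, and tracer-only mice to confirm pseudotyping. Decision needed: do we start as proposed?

The count registers cells that contain tracer and show no detectable tag. For the ratio to describe connectivity, each must have acquired the virus from the single starter. That requires that the injected virus could enter only tagged cells.

Could it enter without TVA? The tracer-only mice test for that. Could the tag appear without Cre? The helper-only mice test for that. But does absence of tag mean absence of functional TVA? Neither control says, because one has no receptor and the other has no tracer. EnvA-mediated entry needs very little TVA, potentially far less than immunostaining can reveal, and rabies replication then makes the cell bright.

The split-ATG design should considerably reduce expression from unrecombined helper. It does not establish that this batch is silent, since rare genomes can recombine during production, and diluting Cre does nothing to reduce the number of helper-bearing cells. A neuron with trace TVA could be infected directly and scored as an input.

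Would a few such cells matter? They would lie mainly around the injection and so inflate the numerator. With only 10–30 local cells expected, five or ten would substantially distort the ratio. Blind counting cannot distinguish them, and eight brains would not average away a shared bias.

Other concerns weigh less. Counting every section avoids sampling error between regions. Starter loss over 21 days is possible, but the comparatively low toxicity of CVS-N2c makes that interval reasonable. Onward spread from true inputs is prevented by their lack of glycoprotein.

We should hold the eight experimental brains until about three mice have received helper without Cre, followed by tracer, using the same batches, doses, timing and counting. This costs roughly six weeks. If they show essentially no labelled cells, we start as proposed. If they show several per brain, we lower the helper dose or replace the batch and retest before starting, because subtracting a variable background from counts this small would be unreliable.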